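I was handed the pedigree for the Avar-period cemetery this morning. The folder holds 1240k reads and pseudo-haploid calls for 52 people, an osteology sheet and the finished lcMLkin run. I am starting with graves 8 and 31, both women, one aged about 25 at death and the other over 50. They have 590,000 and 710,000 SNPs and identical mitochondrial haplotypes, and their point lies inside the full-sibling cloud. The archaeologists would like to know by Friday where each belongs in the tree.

These data come from meiosis, seen through a thin layer of damaged reads. A daughter receives one copy of every autosome from her mother, whereas sisters draw independently from both parents and share nothing over about a quarter of the genome. lcMLkin estimates that unshared fraction as k0, and it can overshoot enough to make a mother and daughter look like sisters, even at these SNP counts. Genotype errors might contribute, but the cause and rate are unsettled. I will therefore look along the chromosomes now, without waiting for the tree to break.

Both women clear 500,000 SNPs, so I can impute them one at a time in GLIMPSE and pass them to ancIBD. I will plot count against summed length of segments over 12 cM for all eligible pairs. Near-total sharing in a few long pieces would mean mother and daughter, and about three quarters in more pieces would mean sisters.

I also want a check free of imputation, so I will plot mismatches over jointly covered SNPs, starting at 1 Mb. With b as our unrelated average, sisters should wander among 0.5b, 0.75b and b, while mother and daughter should remain at 0.75b. Noise is about sqrt(p(1−p)/n). Supposing b is 0.24, a rate p of 0.18 over n = 100 SNPs gives 0.04, too near the 0.06 step. Pooling ten windows brings it to about 0.012. I will set secure pairs of both kinds, similarly covered, alongside.

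If the checks agree, they outrank k0. If they clash or are too thin, I will write "first-degree, type unresolved".

Sisters go on one row, and mother and daughter on successive rows. The older woman could easily be the daughter, and both reached puberty, so direction must come from relatives. Only the daughter should match her father's family. Without such evidence, I will leave it open.

Last, I will test the tree against everyone's sharing. The mother's sister, for instance, should be second-degree to the daughter. I will also scan runs of homozygosity, since close inbreeding would shift these expectations.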